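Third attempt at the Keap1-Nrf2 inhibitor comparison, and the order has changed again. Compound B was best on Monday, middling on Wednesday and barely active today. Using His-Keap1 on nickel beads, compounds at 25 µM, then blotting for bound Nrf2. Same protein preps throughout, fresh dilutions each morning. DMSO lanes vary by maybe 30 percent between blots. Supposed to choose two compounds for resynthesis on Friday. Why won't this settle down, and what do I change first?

Most likely the assay is too noisy to rank these compounds. With DMSO lanes varying by 30 percent, a single dose read by pull-down and blot can easily reshuffle similar inhibitors. B's steady decline could also mean its stock is degrading or precipitating, which fresh dilutions would not fix.

Change the readout first, if you can get the reagents in time. Run fluorescence polarisation with about 10 nM fluorescent Nrf2 ETGE peptide and enough Keap1 to bind 50 to 80 percent. Use ten threefold dilutions from 100 µM in triplicate, with matched DMSO, 0.01 percent Tween 20 and unlabelled peptide as the positive control. Compound-only wells will flag fluorescence.

Otherwise, run your best three or four candidates at 3, 10 and 30 µM in duplicate, with DMSO lanes on every gel. Dispense beads from one loaded batch, time the washes identically, and normalise Nrf2 to recovered Keap1 using unsaturated exposures.

Either way, thaw fresh protein aliquots and compare B's old stock with one made from solid, by LC-MS too if possible. If only the fresh stock works, the old one has failed. If both now work, blame assay variation or ageing protein.

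On Friday, choose the two with reproducible dose dependence, breaking ties on solubility, stability and ease of synthesis. If none qualifies, delay a few days rather than use the existing rankings.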